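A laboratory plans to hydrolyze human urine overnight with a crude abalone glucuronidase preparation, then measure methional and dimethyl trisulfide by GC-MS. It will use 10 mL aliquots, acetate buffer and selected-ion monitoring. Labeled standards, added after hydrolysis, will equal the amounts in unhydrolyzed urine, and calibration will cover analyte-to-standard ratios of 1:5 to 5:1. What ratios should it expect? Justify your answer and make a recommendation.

Model answer. The design treats two analytes as bystanders to a reaction, presumably because neither resembles its usual products. This considers only the intended chemistry. When both the catalyst and the sample are mixtures, other activities and follow-on reactions are possible, and inspecting the analyte cannot exclude them.

The bystander assumption predicts 1:1, as neither odorant offers an obvious site for glucuronidation. Should either increase more than fivefold, however, its ratio will lie beyond the highest calibrator. Recording it at that limit would understate the change, and discarding it would remove the strongest responders.

There is good reason to suspect this outcome. The corresponding preparation from the snail Helix pomatia raises urinary methional about 11-fold and dimethyl trisulfide about 16-fold. Since the mechanism is unknown, those numbers cannot be assumed for abalone. The defensible expectation is that ratios may be well above 5:1, and that the spikes must be established by measurement.

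The laboratory should first run several urines with and without hydrolysis, spiking replicate digests at the planned level and at fifteen times that level. Enzyme in buffered water, and urine incubated without enzyme, should show whether the preparation or the incubation alone contributes. It should then make a separate mixture for hydrolyzed samples, scaling each standard by the increase actually found.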